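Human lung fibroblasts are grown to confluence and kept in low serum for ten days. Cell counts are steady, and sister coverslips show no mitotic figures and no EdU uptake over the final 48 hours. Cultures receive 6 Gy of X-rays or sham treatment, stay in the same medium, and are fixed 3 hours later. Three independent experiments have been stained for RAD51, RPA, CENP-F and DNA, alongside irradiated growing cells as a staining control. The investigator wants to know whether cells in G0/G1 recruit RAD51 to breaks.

These cultures have been shown not to divide, and that makes the analysis straightforward. In a growing population, a cell irradiated in G2 or mitosis can divide before fixation and pass its damage to two daughters that stain as G1. Assigning foci to a G1 response then requires a parallel culture with mitosis blocked from before irradiation until fixation. Here, steady counts, absent mitoses and two days without DNA synthesis rule out that source, and no fresh serum was added to restart growth. A block is unnecessary, so the ordinary comparison with sham is the right one.

1. Confirm that irradiated S/G2 cells in the staining control show RAD51 and RPA foci. Without this, a negative result could simply mean failed staining.
2. Image the sham and irradiated coverslips with identical settings, and code the files so that scoring is blind.
3. Select intact, CENP-F-negative nuclei with 2N DNA. Discard any 4N or borderline nuclei.
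4. Fix one definition of a positive nucleus, and score about 200 nuclei per condition in each experiment. Where foci are too crowded to count, also record total focus area multiplied by mean focus intensity for each nucleus.
5. Within each experiment, subtract the sham value from the irradiated value. Report the three differences with their mean and spread.
6. Score RPA in the same way, since it marks the resected DNA on which RAD51 loads.

A reproducible increase over sham supports RAD51 recruitment in cells that were in G0/G1 when damaged, although it does not demonstrate completed recombination. If there is no increase and the staining control worked, report that recruitment was not detected at this dose and time. Either conclusion applies to these resting fibroblasts and need not hold for G1 cells in a growing culture.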